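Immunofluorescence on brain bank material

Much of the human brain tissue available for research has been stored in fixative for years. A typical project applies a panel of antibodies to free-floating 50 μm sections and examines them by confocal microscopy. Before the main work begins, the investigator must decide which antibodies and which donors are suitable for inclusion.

The natural first move is to stain once and drop whatever looks weak. One 72-hour incubation is indeed enough for many antibodies, but as grounds for rejection it is unreliable. Some antibodies and samples give pale or surface-limited labeling at that stage, and improve across the section and in depth when the primary step is repeated. Neither antigen retrieval nor clearing is required.

For each poor performer, prepare three adjacent sections. Incubate the first for 72 hours at 4 °C with primary at its working dilution in PBS, 0.3% Triton X-100 and 2% horse serum. Give the second three such incubations, replacing the antibody solution each time. Omit primary from the third. Wash, apply secondary, and examine the surface and mid-depth under the same imaging conditions.

Every added round takes three days and more antibody, so reserve the longer schedule for combinations that benefit. Keep an antibody, with its extra rounds, when the expected structures gain contrast against their surroundings. When they gain none, turn to antigen retrieval or a replacement antibody.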